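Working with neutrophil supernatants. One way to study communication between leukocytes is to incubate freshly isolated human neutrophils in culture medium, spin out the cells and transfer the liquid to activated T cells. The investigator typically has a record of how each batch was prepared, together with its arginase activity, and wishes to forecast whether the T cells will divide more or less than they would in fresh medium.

Most people first look at arginase activity and forecast inhibition. Yet that assay measures only capacity, and actual arginine depletion takes days, whereas a small stimulatory factor emerges within minutes. Forecast from the length of conditioning instead. At a few million neutrophils per milliliter, expect batches collected within 24 hours to increase division, even without an arginase inhibitor, and batches collected at 48 to 72 hours to reduce it. Because these boundaries have limited support, test early and late batches together, measuring residual arginine and normalizing proliferation to each donor's activated control.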